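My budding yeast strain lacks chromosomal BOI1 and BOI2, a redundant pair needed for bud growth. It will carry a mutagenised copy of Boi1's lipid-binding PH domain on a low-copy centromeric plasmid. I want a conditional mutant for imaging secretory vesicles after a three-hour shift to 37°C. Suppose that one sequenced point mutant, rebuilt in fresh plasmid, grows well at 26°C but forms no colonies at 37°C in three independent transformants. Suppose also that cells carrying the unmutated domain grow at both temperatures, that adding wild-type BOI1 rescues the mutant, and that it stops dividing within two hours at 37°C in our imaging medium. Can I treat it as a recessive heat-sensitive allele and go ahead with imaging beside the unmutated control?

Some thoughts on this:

Could anything besides the point mutation explain the failure at 37°C? Mutagenesis can leave other changes in a plasmid, but this mutation was sequenced and rebuilt in a fresh one. A chance chromosomal defect would hardly appear in three independent transformants, and rescue by BOI1 ties the problem to Boi function. The unmutated domain supports growth at both temperatures, so neither the deletions nor the construct itself accounts for the heat sensitivity.

Might the plasmid be the weak point? Centromeric plasmids vary somewhat in copy number and are occasionally lost, but the control uses the same system. Losses of a few percent per division could not halt a whole culture within two hours, which is only one or two generations. Cells without the plasmid also cannot keep multiplying, so they will not accumulate.

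Is recessive the right word? If the mutant protein poisoned the growth machinery dominantly, cells containing both versions would still fail at 37°C. They grow, which is the operational test. The protein might unfold, disappear or stop binding lipid when warm, but any of those would be compatible with a recessive conditional allele.

Will the shift itself mislead the imaging? Warming briefly depolarises actin and secretion even in normal yeast, but that generally recovers well before three hours, and the unmutated control experiences the same treatment. Failure on plates might have reflected a slow defect, or one peculiar to that medium. Here, though, division stops within two hours in the actual imaging medium, so the three-hour observation falls about an hour or more after the defect takes hold. That is a sensible time to compare vesicle distributions.

The evidence described leaves me with little doubt. The mutation causes the defect, the wild-type gene complements it, and it acts within the intended window. Treat it as a recessive heat-sensitive allele and go ahead with imaging beside the unmutated control.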